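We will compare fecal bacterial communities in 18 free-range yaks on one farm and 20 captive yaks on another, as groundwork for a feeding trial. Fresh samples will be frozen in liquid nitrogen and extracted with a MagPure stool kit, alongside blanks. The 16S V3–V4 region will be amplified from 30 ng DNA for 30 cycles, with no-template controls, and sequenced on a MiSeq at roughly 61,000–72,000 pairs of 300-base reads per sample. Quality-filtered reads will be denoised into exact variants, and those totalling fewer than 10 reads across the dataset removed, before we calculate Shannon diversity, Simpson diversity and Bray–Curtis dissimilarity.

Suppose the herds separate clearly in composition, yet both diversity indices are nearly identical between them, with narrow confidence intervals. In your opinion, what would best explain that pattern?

The two kinds of measurement ask different questions. Bray–Curtis compares the abundance of each particular variant between samples, so identity matters. Shannon and Simpson describe how many variants a sample holds and how evenly reads are shared among them, regardless of identity. Two animals could have no variants in common and still receive the same scores.

Could limited sequencing depth be hiding a diversity difference? That would require the undetected variants to make up a substantial share of the community, and more so in one herd. Even if filtering, merging and chimera removal discarded half the reads, roughly 30,000 would remain per sample, and a variant at 0.1% abundance would appear about 30 times. Some very rare variants will be missed or removed by the ten-read filter, but these contribute little to Shannon and almost nothing to Simpson. Both herds also share the same narrow depth range and processing. Depth is therefore adequate for this comparison, and the narrow confidence intervals support real similarity in these indices.

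Biologically, the pattern is unsurprising. Pasture and supplied feed deliver different substrates to the gut, and each farm exposes its animals to its own pool of microbes. Either setting can sustain a complex fermenting community. Variants that are common in one herd can be scarce in the other, with different organisms taking their places in the abundance ranking. That raises between-herd Bray–Curtis dissimilarity while leaving the shape of the rank-abundance curve much the same.

The best explanation is compositional turnover, plausibly reflecting diet and other differences between the two farms. The herds carry different bacteria, or the same bacteria in different proportions, in communities that are about equally diverse.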